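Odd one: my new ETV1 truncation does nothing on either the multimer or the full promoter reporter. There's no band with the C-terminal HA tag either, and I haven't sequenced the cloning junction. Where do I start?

Sequence the plasmid first, ideally the whole thing. No activity and no C-terminal tag most likely means the protein isn't being made, so the reporter result says nothing about your truncation yet.

- A frameshift or unwanted stop is my best bet. Check the frame from the ATG through HA, including any leftover native stop codon. Pick another colony or repair the junction.
- The start may be missing or weak. Removing the N terminus also removes the ATG and Kozak context, so add both back if needed.
- The protein may be unstable, particularly if you cut into the ETS domain. If the sequence is right, try 10 µM MG132 for four to six hours. If a band appears, move the boundary or add a stabilising partner such as GFP.
- The prep or blot may have failed. Check the DNA on a gel, then transfect alongside a working HA construct, preferably full-length ETV1. Lyse directly in SDS buffer to recover nuclear protein, and use a 15% gel and 0.2 µm membrane if the product is under about 20 kDa.

If it remains invisible, try an N-terminal tag. Once you have a band, inactivity could be real, since losing the ETS domain or the N-terminal activation domain could silence both reporters. Confirm that it reaches the nucleus before drawing that conclusion.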